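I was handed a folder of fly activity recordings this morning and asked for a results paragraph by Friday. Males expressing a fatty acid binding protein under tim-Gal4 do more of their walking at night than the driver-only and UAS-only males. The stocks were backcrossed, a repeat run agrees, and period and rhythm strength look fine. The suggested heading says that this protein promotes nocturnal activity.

That heading would credit this protein with something an unrelated one might also do. With tim-Gal4, simply expressing a protein can redistribute activity while rhythms stay normal, and that could be our entire effect. Neither control makes a driven protein, so repeating the run cannot settle it.

I need matched lacZ and luciferase crosses to this driver, recorded beside ours and all parental controls. I'll compare each fly's (day − night)/(day + night) activity and claim specificity only if ours consistently differs from both proteins and its parents. Friday's paragraph will say that specificity is unresolved.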